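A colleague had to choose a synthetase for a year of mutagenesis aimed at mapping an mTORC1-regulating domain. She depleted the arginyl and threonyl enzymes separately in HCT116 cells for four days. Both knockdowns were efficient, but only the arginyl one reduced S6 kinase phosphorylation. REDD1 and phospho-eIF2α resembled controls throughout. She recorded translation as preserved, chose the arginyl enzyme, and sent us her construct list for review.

Ordering these constructs now could produce a map of residues needed for tRNA charging, mislabeled as a signaling domain. Prolonged synthetase depletion can remove around two thirds of protein synthesis without moving either marker. Phospho-eIF2α covers one inhibitory mechanism, REDD1 reflects a balance of production and decay that can readjust, and equal loading conceals shared losses. Evidence for this failure is narrow, so she must find out what happens in her own cells.

First, measure synthesis for both knockdowns on day four. Supply [³⁵S]methionine/cysteine for two hours with full nutrients and serum, then count acid-precipitable radioactivity. Run non-targeting wells alongside background wells that receive 100 µM cycloheximide 30 minutes before the label.

Second, normalize to cell number or protein and compute (knockdown − background)/(non-targeting − background). If the threonyl knockdown spares synthesis, its normal signaling offers no evidence that the arginyl enzyme is special.

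Third, deplete mTOR and label those cells too. This estimates how much of any decline could follow from weaker signaling.

Fourth, if the arginyl knockdown lowers synthesis, find cycloheximide doses that give somewhat milder and somewhat stronger inhibition. Maintain them for the entire four days, with fresh drug and medium daily, because a short exposure cannot stand in for sustained depletion. Repeat with lactimidomycin, which acts differently.

Fifth, compare phosphorylated over total S6 kinase and show both measurements. Long inhibitor treatments can deplete the kinase itself, so a weaker phospho-band alone could falsely suggest a match.

If the inhibitors reproduce the phenotype, reduced translation could account for it, and the mapping project lacks its premise. If they do not, mapping becomes more reasonable, though selective loss of a regulator is still an alternative. Meanwhile, her record should say that the two markers were unchanged and that protein synthesis was not measured.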